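To learn whether an antibody blocks a protein from two species, researchers let it bind before triggering the protein. With the cell-death protein BAK, binding on ice can suffice for the human version, while the slower-binding mouse version needs warmth and falsely appears resistant.

To rank light-driven catalysts, chemists often dissolve them all in a DMSO-rich mixture. This suits greasy iridium complexes, but deazaflavin attacks the solvent and decomposes sooner. Both comparisons partly measure how well each candidate tolerates the test.

**Worked case.**

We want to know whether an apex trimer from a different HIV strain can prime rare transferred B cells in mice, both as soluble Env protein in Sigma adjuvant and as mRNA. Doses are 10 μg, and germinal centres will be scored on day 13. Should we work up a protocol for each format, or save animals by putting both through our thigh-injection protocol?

The second option lends one setting to different materials, and whichever lies further from its optimum will be underrated. Thigh injection could do to the protein what ice does to mouse BAK binding, or DMSO to deazaflavin, leading us to reject a useful trimer. The analogies cannot identify a better route, however.

That knowledge comes from an established apex trimer, which in Sigma adjuvant barely primes intramuscularly but works at the same dose intraperitoneally. The new one may differ, so take the first option and pilot both routes. Give 10 μg intraperitoneally in 100 μL of PBS plus 100 μL of adjuvant, and examine spleens. Give the mRNA and a protein route control intramuscularly, and examine inguinal nodes. Since tissue changes along with route, report differences between formats as differences between whole regimens.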